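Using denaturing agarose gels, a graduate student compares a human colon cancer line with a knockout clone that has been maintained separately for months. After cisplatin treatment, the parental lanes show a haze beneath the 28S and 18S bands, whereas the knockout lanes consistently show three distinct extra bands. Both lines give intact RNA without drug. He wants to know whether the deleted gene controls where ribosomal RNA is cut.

**Question 1. Test both cultures for Mycoplasma by PCR before anything else. Why does this come first?**

Separately maintained lines can differ in infection as well as genotype. On a gel, just as on a chip, haze is the typical chemotherapy response of clean cells, and infection can replace it with distinct bands. Neither consistent repeats nor intact untreated lanes exclude this, so he could mistake contamination for a gene's effect.

**Question 2. What should he do if the knockout is positive?**

He should use a clean stock, or cure the clone and confirm that it is negative. He should then treat both lines across several doses and times, extracting controls alongside. If the bands dissolve into haze, infection is implicated. Haze that deepens with exposure while controls stay intact argues against careless extraction.

**Question 3. When can he investigate specific cutting?**

He can proceed once the bands appear in demonstrably uninfected cells. Appearance alone decides nothing, since apoptosis can also generate bands and the evidence for the infection effect covers little ground. Showing that the fragments are human would not replace the PCR.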